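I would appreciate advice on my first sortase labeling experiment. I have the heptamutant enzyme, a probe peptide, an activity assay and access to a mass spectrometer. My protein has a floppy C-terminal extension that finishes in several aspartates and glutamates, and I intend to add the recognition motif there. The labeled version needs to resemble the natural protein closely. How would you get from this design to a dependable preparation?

Change the junction before you clone. Those terminal acidic residues can hold back ligation when they directly precede the motif, and floppiness does not protect you from that.

Build the construct with a single glycine on each side of the motif. The one before it provides the separation you need, and the one after it is standard. Plan on an afternoon's incubation. Should your protein prove too fragile for that, replace the first glycine with a ten-residue glycine-serine spacer, which can finish within about half an hour when probe is plentiful.

Next, try a small room-temperature reaction using the probe concentration you can afford at scale. Measure intact masses at half-hour intervals through four hours. After deconvolution, pool each species with its solvent adducts and express product area as a fraction of product, unreacted and hydrolyzed protein together. Harvest once that fraction flattens.

Trust this curve over my estimates, since the effect has been examined under few conditions and less probe may mean slower or poorer labeling. Finish by assaying the conjugate alongside the natural protein.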